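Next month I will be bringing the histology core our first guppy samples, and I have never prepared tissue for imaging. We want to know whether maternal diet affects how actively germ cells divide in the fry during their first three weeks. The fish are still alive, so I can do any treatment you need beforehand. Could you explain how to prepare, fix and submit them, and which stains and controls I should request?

Ask for paraffin sections stained for Vasa to identify germ cells, phospho-histone H3 to mark division, and DAPI. This needs no live treatment. PCNA is a useful second marker. BrdU or EdU baths measure DNA synthesis, but only use them after a pilot shows that guppy germ cells take the label.

Sample at birth and days 7, 14 and 21, at the same time of day. Aim for six or more mothers per diet, with two to four fry each per age, since the mother is your replicate. Record length and, where possible, sex.

Euthanize in buffered MS-222 under your approved protocol, remove the head and tail, and nick the belly. Fix in 20 volumes of 4% paraformaldehyde overnight at 4 °C, rinse in PBS, and submit in 70% ethanol in coded tubes. Ask about EDTA decalcification for older fry, and request serial 5 µm transverse sections, with occasional H&E slides to locate the tiny gonads.

For controls, request adult guppy testis, a no-primary slide and both diets in every staining run. Gut provides an internal positive for division. Score the fraction of germ cells dividing, separately by sex and excluding meiotic oocytes, which females can already have at birth.

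Send a few spare fry now so the core can test the antibodies, especially Vasa, in guppy.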